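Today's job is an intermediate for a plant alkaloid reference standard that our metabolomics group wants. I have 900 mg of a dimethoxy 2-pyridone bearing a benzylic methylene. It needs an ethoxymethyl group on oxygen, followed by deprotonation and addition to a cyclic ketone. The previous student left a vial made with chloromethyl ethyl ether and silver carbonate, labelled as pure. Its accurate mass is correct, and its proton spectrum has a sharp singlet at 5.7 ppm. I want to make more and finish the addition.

Before copying that preparation, I need to know where the group went. Both isomers have the same mass, and both can give that singlet. Silver normally directs alkyl halides to oxygen, but with this chloroether it can give nitrogen alone. I should regard a single clean product as probably the N-isomer.

That matters even though both would deprotect to the same pyridone. The N-isomer can turn wine-purple with LDA and still give no adduct, perhaps because its anion is too stable. Colour would give me no warning.

1. I will run carbon NMR and HSQC on the vial. If the singlet belongs to a carbon near 91 ppm, I have the O-ether and can use it. A carbon at 71–78 ppm points to nitrogen, which HMBC correlations to both carbons flanking nitrogen would confirm.
2. Assuming it is wrong, I will dissolve 100 mg of unprotected pyridone in dry DMF at about 0.3 M, with no silver. The solvent matters, since less polar ones tend to favour nitrogen.
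3. I will add 2 equivalents of DIPEA and then 3 of chloromethyl ethyl ether, keeping this volatile carcinogen in the hood, and stir for about 3 hours at room temperature.
4. I will add water, extract with ethyl acetate and measure the crude ratio by NMR. I hope for a severalfold excess of O-ether, but the evidence is narrow and my substrate could differ. If the ratio is poor, I will vary solvent polarity first.
5. I will separate on silica, beginning with 9:1 hexanes/ethyl acetate, and confirm the carbon shift.
6. I will treat the verified O-ether with 1.2 equivalents of LDA in THF at −78 °C for 90 minutes, then add the ketone and allow 5 hours.

I will commit the remaining pyridone only after seeing the adduct.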